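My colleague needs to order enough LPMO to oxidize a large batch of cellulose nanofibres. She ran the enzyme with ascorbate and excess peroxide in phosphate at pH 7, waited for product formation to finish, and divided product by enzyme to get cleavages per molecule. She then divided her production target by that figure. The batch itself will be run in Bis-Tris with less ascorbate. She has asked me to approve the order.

A plateau like hers arises when a reagent runs out or the enzyme dies. Until then, each copper reduction launches around twenty cleavages before another is needed. Her figure therefore combines speed, re-reduction and survival in one particular solution.

I would hold the order. Phosphate makes some LPMOs inactivate early, so she could be buying far too much. It can also slow reduction roughly tenfold, but dividing the order by ten would be wrong, because that slowdown costs product only when re-reduction is limiting.

She should collect full curves in Bis-Tris, phosphate and a MOPS reference at equal pH and temperature, extracting initial rate and total turnover separately. At each plateau, she should confirm that peroxide remains and add fresh enzyme. A restart shows that she has measured lifetime output. She should then vary ascorbate and fibre loading separately, including the production values, since a growing buffer gap at lower levels suggests limiting reduction.

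The required enzyme is target cleavages divided by total turnover under production conditions. Too few LPMOs have been tested to predict that number.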